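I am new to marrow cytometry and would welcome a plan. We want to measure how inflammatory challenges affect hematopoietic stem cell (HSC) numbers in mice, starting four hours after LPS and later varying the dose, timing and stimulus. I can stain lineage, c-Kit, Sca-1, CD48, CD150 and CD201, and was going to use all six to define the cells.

Each HSC count reflects both which cells are present and which markers they display, and inflammation alters the markers. Four hours after 35 μg intraperitoneal LPS, young adult wild-type C57BL/6 mice have much less CD201 in the Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate, but an unchanged total. Your six-marker definition would show a depletion that need not be HSC loss.

For those conditions, count treated and vehicle marrow with the five-marker gate. Report the proportion and number of CD201⁺ cells, and CD201 intensity, on their own.

Elsewhere, don't presume the total holds. CD201 is also down four hours after G-CSF and 24 hours after Candida infection. For each new condition, co-stain at least four mice per group and calculate treated-to-vehicle count ratios using five markers, all six, and CD201 in place of Sca-1. This reveals whether gating affects the answer, but cannot pick the correct gate or exclude a shared bias.

Where the ratios disagree, publish all three and test any gate-dependent conclusion by transplantation. Where they agree, keep your usual gate for phenotypic counts.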